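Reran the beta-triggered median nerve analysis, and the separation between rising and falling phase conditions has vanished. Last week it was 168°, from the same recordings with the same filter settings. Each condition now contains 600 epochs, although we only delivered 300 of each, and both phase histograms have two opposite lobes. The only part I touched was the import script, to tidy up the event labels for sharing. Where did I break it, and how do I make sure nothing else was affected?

Most likely, your label tidy-up made both conditions select all 600 events. Pooling rising and falling trials gives exactly that count, two opposite lobes and no separation. Either both codes now map to one label, or the selection matches a shared part of the new names, as "stim" would match "stim/rising" and "stim/falling" in MNE.

1. Compare event sample numbers between conditions. Identical lists of 600 unique values confirm pooling.
2. Diff the import script against last week's, checking the mapping, wildcard matches and sequential renames. If the event table has 1,200 rows, each event was written under both labels.
3. Restore a one-to-one mapping with exact matching, and reimport the raw files into a fresh folder. If the original markers were overwritten, recover them from the stimulation log or a backup, rather than from measured phase.
4. Assert 300 events per condition before rejection, no overlap, and unchanged counts and times for every other event type.
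5. Check that 168° returns and each condition has its previous mean phase, since swapped labels would give the same separation.

Then regenerate everything produced by that script since the edit, including cached epochs, other datasets and the copy for sharing. If that copy has gone out, send recipients the replacement.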